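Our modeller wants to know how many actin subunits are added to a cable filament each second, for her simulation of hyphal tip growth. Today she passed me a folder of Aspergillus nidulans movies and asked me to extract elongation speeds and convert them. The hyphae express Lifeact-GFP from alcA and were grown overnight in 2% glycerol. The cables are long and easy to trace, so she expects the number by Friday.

Any subunit rate I get from these movies could be about sixfold too low. Even on glycerol, alcA makes enough Lifeact to stabilize cables, and her simulation would inherit that error. I will regrow the strain overnight at 28°C in minimal medium containing 2% threonine plus 0.01% glucose, and film it there. The trace of repressor brings expression below the glycerol level while leaving cables visible. I will convert only the new speeds. Since the recipe is lightly tested, I will check for residual slowing against a separate, glycerol-grown GFP-tropomyosin strain.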